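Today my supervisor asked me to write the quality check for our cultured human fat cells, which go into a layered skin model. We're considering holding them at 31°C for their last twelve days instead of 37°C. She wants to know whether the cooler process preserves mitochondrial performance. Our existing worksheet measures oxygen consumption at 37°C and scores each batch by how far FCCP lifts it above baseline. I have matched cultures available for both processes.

The routine choice would be to score both processes with the existing worksheet, but that could penalize cells whose capacity has grown. Mouse adipocytes adapted to 31°C keep their raised baseline when tested at 37°C, while their lead in maximal respiration, clear at 31°C, can be lost. The small FCCP response then looks like worn-down reserve. I can't assume human cells behave this way, as the evidence covers only mouse cultures from one lab. I need to find out before setting a pass mark.

First, and most important, I will test both processes side by side at 31°C and also at 37°C. Culturing cut half-plates apart and joining them for measurement avoids replating, which risks dedifferentiation.

Second, I will let the plates settle at their measurement temperature, without CO2, for around 90 minutes. Each of the four combinations needs an FCCP titration, with 1 µM as my starting dose.

Third, I will take each well's reading after rotenone/antimycin away from its starting and peak readings. That yields basal and maximal respiration and removes a background that may be raised in adapted cells at 31°C. I will express both per unit of DNA, and their difference will be spare capacity.

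Fourth, I will compare processes at a given measurement temperature and run a separate culture-by-assay interaction test for each of those three quantities. I will flag warmed cultures whose basal rate almost equals their maximum.

Fifth, I will check any apparent gain against mitochondrial DNA per nuclear DNA, respiratory complex subunit levels, and the response of isolated mitochondria to ADP.

If the cooler batches show a higher maximum only at 31°C, their quality check belongs at 31°C, with reference cells run alongside. Until I know, a low score on the old worksheet is no reason to reject the new process.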